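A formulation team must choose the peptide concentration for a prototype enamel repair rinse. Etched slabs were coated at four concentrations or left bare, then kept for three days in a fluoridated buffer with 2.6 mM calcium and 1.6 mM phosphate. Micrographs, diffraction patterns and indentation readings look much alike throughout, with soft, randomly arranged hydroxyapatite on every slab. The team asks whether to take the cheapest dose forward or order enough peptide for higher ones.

The usual first move is to raise the dose, but disorder in every group points first to the bath. A strongly supersaturated buffer probably precipitates mineral regardless of the coating, even with trace fluoride, and can hide real differences between doses. Postpone the choice and repeat the series.

Switch to artificial saliva of recorded composition. Warm some without enamel at 37 °C for a day. If sediment appears or extinction at 405 nm rises, reduce calcium, phosphate or pH and try again. Include bare and unmodified-peptide slabs, which should acquire little mineral. Refresh the liquid daily, and examine slabs after roughly three and six days.

Compare doses at day six by hardness recovery, (treated − etched)/(sound − etched). Choose the lowest dose that meets your recovery target and shows aligned crystals joined to the enamel in cross-section. Hydroxyapatite peaks alone do not qualify a dose. If ordered layers are confined to coated slabs but remain thin, wait longer.

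This explanation is inferred from limited evidence, so keep one arm in the original buffer to check that the medium matters.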